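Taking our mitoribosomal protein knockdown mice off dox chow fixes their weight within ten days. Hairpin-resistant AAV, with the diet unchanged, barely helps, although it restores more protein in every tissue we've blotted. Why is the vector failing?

The vector may be working fine. Changing the chow removes doxycycline and switches off the hairpin as well as restoring your protein, whereas AAV only restores the protein. My best bet is that dox is adding to the knockdown's effects, so withdrawal overstates what the protein alone can fix.

1. The drug or chow contributes. Dox inhibits mitochondrial translation, so a dose that healthy mice tolerate could hit any incompletely rescued cells especially hard. This may not hold in every model, so check by comparing dox and plain chow in mice depleted another way, such as with a constitutive AAV hairpin. Dox can also reduce food intake and disturb the gut. Compare weight and intake in hairpin-free littermates on dox and matched plain chow. If they lose weight on dox, lower the dose or use a more palatable formulation.
2. The hairpin is toxic independently of its target. Off-target silencing or overloading of the microRNA machinery would also stop on withdrawal and persist despite AAV. An induced non-targeting line tests for general toxicity, and a second hairpin tests for off-target effects. The fix is a different or more modestly expressed hairpin.
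3. The vector misses the cells that matter or overloads others. A strong blot can come from a minority of overexpressing cells, and AAV is quickly lost from dividing tissue such as gut epithelium. Stain sections, including intestine, and change capsid or promoter if coverage is patchy. For gut, use a transgenic rescue. Aim for near-normal levels, checking the heart for excess.

I'd start with the littermate and non-targeting diet comparison, adding a pair-fed group on plain chow if intake falls. Normal weight in those controls still leaves open a drug effect that needs the knockdown. Meanwhile, reprobe your existing lysates for mitochondrially encoded MT-CO1 against nuclear-encoded SDHA, using unboiled samples because MT-CO1 aggregates. If the ratio has recovered, the vector works in that tissue, so look to appetite, the hairpin or a missed tissue. If it stays low, suspect dox or patchy coverage, and check that any tag isn't blocking import or ribosome assembly.

Judge rescue against empty vector with both groups on unchanged dox, keeping withdrawal as a comparison. If no dox dose separates knockdown from toxicity, move to a tamoxifen-inducible knockout and test the same vector there. I wouldn't raise the AAV dose yet.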